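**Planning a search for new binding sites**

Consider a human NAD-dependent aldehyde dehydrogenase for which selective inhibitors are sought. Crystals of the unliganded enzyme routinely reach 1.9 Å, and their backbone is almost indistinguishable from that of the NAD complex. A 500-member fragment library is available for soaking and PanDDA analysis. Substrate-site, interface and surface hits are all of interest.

Although an empty enzyme offers more pockets, the better default is to co-crystallize with saturating NAD. Without it, cofactor-binding loops can vary among otherwise excellent crystals, overwhelming PanDDA with events unrelated to fragments. Start with 5 mM NAD in the protein stock, omit substrates and inhibitors, and aim for occupancy, [free NAD]/([free NAD] + Kd), above 95% in the drop. Reserve apo crystals for campaigns targeting the NAD pocket or supported by a clean pilot. Because the evidence is sparse, check about 40 solvent-only crystals for recurring loop events before screening.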